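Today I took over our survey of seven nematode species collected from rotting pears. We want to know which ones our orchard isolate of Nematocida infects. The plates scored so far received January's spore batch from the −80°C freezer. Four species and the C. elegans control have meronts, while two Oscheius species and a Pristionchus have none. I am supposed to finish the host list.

Listing those three as non-hosts now could understate the host range. January's spores may have lost the ability to infect marginal hosts while still infecting C. elegans, so that control cannot reassure me.

I'll keep the positives. For the negatives, I'll ready larvae, purify from live cultures, and plate equal doses that same day with permissive and spore-free controls. Anything infected only then is weakly susceptible.

Support for this storage effect is slight. To check it, I'll freeze part of the preparation and later retest my weakest host at the same dose.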